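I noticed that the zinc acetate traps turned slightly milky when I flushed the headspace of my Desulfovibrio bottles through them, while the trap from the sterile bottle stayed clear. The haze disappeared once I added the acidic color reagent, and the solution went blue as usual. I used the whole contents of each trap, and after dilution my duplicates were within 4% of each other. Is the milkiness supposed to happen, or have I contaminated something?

Yes, the milkiness is supposed to happen, and nothing you describe suggests contamination. It is zinc sulfide, a fine white precipitate that forms when H₂S meets zinc acetate. The acidic reagent dissolves it and releases the sulfide to form methylene blue, which is why the haze vanished. Your clear sterile control and duplicates within 4% both fit a well-behaved assay.

Using the whole trap was also the right choice, because zinc sulfide settles and makes subsamples uneven. Keep adding the reagent directly to the trap and capping it immediately so that the released H₂S cannot escape.

Since visible haze means a fair amount of sulfide, the one thing to watch is the assay's range. Diluting after color development brings the absorbance down, but it cannot restore color that never formed because there was too much sulfide for the reagent. If standards that bracket your samples are linear when developed and diluted the same way, your numbers are fine. Otherwise, use a larger trap with proportionally more reagent next time, or mix the suspension thoroughly and dilute it before adding reagent.

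If you want total sulfide production, remember that a headspace flush leaves much of it dissolved at culture pH, so also fix a sample of the liquid in zinc acetate. For measuring what you flush out, carry on as you are.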